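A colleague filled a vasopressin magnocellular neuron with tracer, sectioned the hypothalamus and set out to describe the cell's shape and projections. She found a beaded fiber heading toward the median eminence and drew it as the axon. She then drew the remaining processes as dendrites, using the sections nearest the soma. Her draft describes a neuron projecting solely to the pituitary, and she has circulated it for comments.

The word "solely" is unsupported, because finding one axon does not exclude others in this cell type. Some of her dendrites could be central projections. She should list everything leaving the soma and proximal dendrites, and name each process only after following it to its end. That includes searching past myelinated tracts, where staining may lapse and resume. Long reach at constant caliber, extensive fine beaded branching or vesicular glutamate transporter 2 supports "axon-like," whereas beads alone do not. The revision needs separate counts of independent axons, their collaterals and ambiguous processes.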